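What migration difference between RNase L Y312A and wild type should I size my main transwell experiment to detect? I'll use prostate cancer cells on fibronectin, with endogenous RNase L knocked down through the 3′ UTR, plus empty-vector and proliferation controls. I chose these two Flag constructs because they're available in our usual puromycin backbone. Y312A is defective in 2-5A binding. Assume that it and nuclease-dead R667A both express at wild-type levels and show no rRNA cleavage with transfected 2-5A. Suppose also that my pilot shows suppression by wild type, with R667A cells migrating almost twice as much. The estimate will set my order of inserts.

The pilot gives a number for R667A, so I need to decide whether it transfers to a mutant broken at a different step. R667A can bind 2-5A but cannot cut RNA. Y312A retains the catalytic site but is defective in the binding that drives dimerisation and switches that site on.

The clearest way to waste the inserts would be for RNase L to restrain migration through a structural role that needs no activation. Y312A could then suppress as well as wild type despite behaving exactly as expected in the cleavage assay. Does the failure of R667A exclude that? Only if the substitution removes catalysis and nothing else. It might also alter conformation or partner binding, which equal expression would not reveal, and a substitution in another domain need not share that defect. The pilot is therefore compatible with a Y312A ratio near two or near one, and argument cannot choose between them.

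As an empirical matter, Y312A can suppress migration as well as wild type where R667A fails. The evidence is thin and the cause unsettled, with disturbed interactions in R667A and undetected cleavage by Y312A both possible. Still, there may be no difference for your main experiment to detect.

Hold the large order and first compare wild type, Y312A, R667A and empty vector on fibronectin, in one backbone at matched expression. Three independent runs in triplicate need 36 inserts. Be prepared for a ratio near one. If Y312A tracks wild type while R667A fails, size the main experiment to show equivalence within a margin you choose beforehand. Otherwise, size it from Y312A's own effect and variance.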